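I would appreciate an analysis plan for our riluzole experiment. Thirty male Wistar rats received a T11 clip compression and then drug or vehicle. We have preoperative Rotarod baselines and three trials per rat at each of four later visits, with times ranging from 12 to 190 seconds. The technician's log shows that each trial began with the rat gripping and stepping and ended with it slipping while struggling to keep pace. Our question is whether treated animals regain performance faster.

Most people would start by averaging the three latencies at each visit and comparing the groups over time, and that is the right choice here. It would be unsafe if some rats had jumped off or declined to grip and been given zeros, since unwillingness would then be counted as motor failure. Your log documents effort from the start to the end of every trial, so even the shortest times belong in the analysis as recorded.

1. Calculate one mean per rat per visit, using all three trials.
2. Plot each animal's trajectory and check for data entry errors.
3. Fit a mixed model with treatment, visit and their interaction, including preoperative latency as a covariate and a random intercept for rat.
4. Inspect the residuals, and consider log-transforming the times if their spread grows with the mean.
5. Use the interaction to assess whether the recovery curves differ in shape, and report the treatment difference at each visit with its confidence interval.

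Your sample size is the number of rats. No trials need recoding or repeating.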